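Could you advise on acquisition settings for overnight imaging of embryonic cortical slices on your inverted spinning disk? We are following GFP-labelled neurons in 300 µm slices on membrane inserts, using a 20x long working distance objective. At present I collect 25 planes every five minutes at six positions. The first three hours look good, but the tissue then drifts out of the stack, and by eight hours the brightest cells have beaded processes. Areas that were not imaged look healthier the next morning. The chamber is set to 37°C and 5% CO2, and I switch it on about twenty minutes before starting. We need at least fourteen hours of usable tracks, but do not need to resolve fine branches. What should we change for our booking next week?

You most likely have two problems: phototoxicity, since unimaged areas stay healthier, and drift from thermal settling and slice flattening. I'd change the following:

1. Warm the chamber, stage and objective for at least three hours. Let slices settle on their inserts for two hours in the incubator, then 30 to 60 minutes on the stage before setting focus.
2. Image every ten minutes, with about 15 planes at 6 to 8 µm spacing. That cuts exposures by 70% and is usually enough for tracking somata.
3. Bin 2 × 2, start at 100 ms and use the lowest laser power that makes cell bodies trackable. Make sure the laser is off between exposures.
4. Leave 20 to 30 µm of spare depth in the direction of the drift. Hardware autofocus usually locks onto the dish and misses tissue movement, so recentre at about three hours, or use image-based correction.
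5. Humidify the chamber, secure the insert and keep medium touching the membrane's underside, since evaporation also shifts focus.

If possible, run a pilot with one position at half the laser power. If only that one stays healthy, reduce the light further. If unimaged tissue also deteriorates, check evaporation and the temperature in the dish.

Should beading persist, go to fifteen-minute intervals with sparser labelling, and register the stacks before tracking so that residual drift isn't counted as migration.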